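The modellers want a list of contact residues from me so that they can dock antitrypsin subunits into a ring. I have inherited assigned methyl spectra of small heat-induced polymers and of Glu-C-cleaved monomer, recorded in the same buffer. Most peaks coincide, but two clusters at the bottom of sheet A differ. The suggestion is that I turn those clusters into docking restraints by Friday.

A shift difference can originate in either sample. Here the monomer's inserted strand lacks four residues because of where Glu-C cuts, enough to move those clusters by as much as 0.3 ppm. Docking against them could build a fictitious interface. Before sending restraints, I need monomer cleaved at P1–P1′. I'll digest overnight at 37 °C with chymotrypsin (1:1.5, enzyme to antitrypsin by moles), quench, and remove the abundant covalent complex by anion exchange. Recovery will be poor, but only differences that persist against this full-length strand can become candidate contacts.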